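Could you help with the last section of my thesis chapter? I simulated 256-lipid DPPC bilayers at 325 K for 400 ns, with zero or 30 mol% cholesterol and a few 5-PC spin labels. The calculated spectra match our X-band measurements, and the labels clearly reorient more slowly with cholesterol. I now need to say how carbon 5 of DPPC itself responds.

Analyse DPPC directly, expecting much higher order but a similar time, even with a twofold label slowdown.

1. Cross the two C–H vectors at sn-2 carbon 5 and normalise to get u.
2. For each bilayer, fit ⟨P2(u(0)·u(t))⟩ through its plateau with (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².
3. Report S and wτ1 + (1 − w)τ2 separately. Inferring time from a cone with unchanged diffusion would suggest a spurious acceleration.
4. Verify against NMR relaxation, since labs disagree on how general this is.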